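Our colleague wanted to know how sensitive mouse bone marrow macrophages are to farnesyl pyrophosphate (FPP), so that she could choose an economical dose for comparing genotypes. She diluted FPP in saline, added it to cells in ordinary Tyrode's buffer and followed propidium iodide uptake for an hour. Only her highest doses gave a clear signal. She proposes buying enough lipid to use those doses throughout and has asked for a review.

The FPP pipetted into a well is not necessarily the FPP available to cells, because the calcium needed for killing can also precipitate the lipid. Her saline stock offered no protection once it entered Tyrode's buffer, so she may be overestimating what she needs.

Before ordering, she should repeat the titration with calcium added last. She should wash twice with calcium-free PBS, cover the cells with 0.9% NaCl containing the dye, and take a baseline. FPP goes in next, for 10 minutes in every well. Only then should she add CaCl₂ to 2 mM, mix and record for an hour, expressing each signal relative to its baseline. Wells receiving just FPP or just calcium should remain flat.

For P815 cells, one expects a threshold near 9–12 µg/mL in this format and 30–60 µg/mL in Tyrode's. Macrophages need their own closely spaced doses. Other buffer ingredients could contribute to that gap, so she should also try both orders in saline and look for precipitate under the microscope.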